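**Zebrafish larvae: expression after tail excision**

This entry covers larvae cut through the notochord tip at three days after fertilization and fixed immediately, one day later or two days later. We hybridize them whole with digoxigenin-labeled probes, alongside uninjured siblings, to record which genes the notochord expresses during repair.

1. **Set up each probe on healed larvae.** Closing the wound can restrict entry to the notochord, so conditions chosen on open stumps risk false negatives later.
2. **Pilot 15 minutes of proteinase K, starting at 10 µg/mL and room temperature.** Digestion helps reagents enter. Adjust it to preserve the regenerating tip, since the timings here are borrowed from sparse observations in frog tadpoles.
3. **Wash for 10 minutes each time in PBS with 0.2% Tween.** Keep this together with steps 2 and 4, because their individual importance is unknown.
4. **Allow about 24 hours in BM Purple with levamisole.** Weak, enclosed signal emerges slowly. Darkening sense controls are the cue to finish sooner.
5. **Include just-cut larvae.** They show that the probe works, though they may overstain long before the rest are ready.
6. **Clip some uninjured siblings after fixing them.** This reveals RNA already in the notochord and tests entry, which sense probes cannot do.
7. **Hybridize sections before reporting a change.** Whole-larva color can still reflect access as well as expression.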